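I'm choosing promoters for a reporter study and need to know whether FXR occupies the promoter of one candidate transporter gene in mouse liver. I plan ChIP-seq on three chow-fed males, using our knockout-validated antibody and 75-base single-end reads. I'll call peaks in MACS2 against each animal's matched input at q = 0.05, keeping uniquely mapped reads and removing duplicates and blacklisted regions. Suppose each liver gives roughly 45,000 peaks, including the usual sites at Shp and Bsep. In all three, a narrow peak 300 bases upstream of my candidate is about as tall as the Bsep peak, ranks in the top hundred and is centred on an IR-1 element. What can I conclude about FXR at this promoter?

The peak is narrow, sits 300 bases upstream of the candidate, and ranks in the top hundred of about 45,000 in three separate animals. Shp and Bsep appear as expected, so the immunoprecipitation is recovering real FXR sites. A list that long may have a doubtful tail, but that has little bearing on a peak near the top.

My first hesitation is that active promoters can appear in a ChIP regardless of the target, because open, heavily transcribed chromatin is readily recovered and input corrects for this imperfectly. A liver transporter could well have such a promoter. But I would expect that artefact to give modest or broad enrichment around the transcription start site. It has no reason to produce a summit as tall as Bsep's, centred on the very element that FXR binds with RXR.

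Could the antibody be pulling down another nuclear receptor? The knockout validation makes that unlikely, and the IR-1 independently points to FXR. A mapping or amplification artefact also fits poorly. Reads of 75 bases are adequate for most promoters, ambiguous reads and duplicates have been removed, and extra genomic copies would show in the matched input. Removing single-end duplicates can flatten the tallest peaks, so I wouldn't take similar heights to mean equal occupancy, but it cannot create a peak.

The mice have had no agonist, which might matter for a receptor that needs added ligand to reach DNA. FXR, however, is nuclear and exposed to endogenous bile acids, and the known sites are occupied in these same livers. Whole liver mixes cell types, but a signal this strong most plausibly comes from hepatocytes, and the question concerns the tissue anyway.

Given those results, I would conclude that FXR occupies this promoter in the liver of chow-fed male mice, very probably by binding the IR-1 directly. I am confident enough to choose the promoter without further occupancy experiments. Binding does not establish that FXR changes the gene's transcription, so I would go ahead with the reporter study and include a version with the IR-1 mutated.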